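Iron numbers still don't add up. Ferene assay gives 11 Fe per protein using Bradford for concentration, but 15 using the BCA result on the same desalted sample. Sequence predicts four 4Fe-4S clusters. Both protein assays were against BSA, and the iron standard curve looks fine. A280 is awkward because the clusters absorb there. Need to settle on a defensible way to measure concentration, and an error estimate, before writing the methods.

I'll use quantitative amino acid analysis as the reference. Bradford and BCA both respond differently to my protein than to BSA, and a 36% disagreement is unremarkable. The BCA result is closer to the expected 16 Fe, but that doesn't justify choosing it or averaging the two.

I'll submit triplicate aliquots in Tris-free, glycerol-free buffer, with an internal standard such as norleucine, and calculate concentration from stable residues like Ala, Leu and Phe. Running ferene, Bradford and A280 on that same stock gives me a Bradford correction factor and an empirical extinction coefficient for future preps with similar cluster loading. I'll check purity on a gel, since contaminants count as protein.

If that's unavailable, I can precipitate with TCA to remove the clusters, wash, redissolve completely in 6 M guanidine and use the sequence-based A280 coefficient, checking recovery. A spiked sample or ICP-OES would check iron recovery, which a good standard curve doesn't prove.

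For the error, I'll combine the measured relative uncertainties in quadrature. For example, 5% on protein and 4% on iron gives 6.4%, or about 1 Fe, so I couldn't distinguish 15 from 16. I'll report the mean and SD of three independent preps, with calibration uncertainty stated separately. If the answer is near 12, acid-labile sulfide and EPR will help assess whether a cluster is missing.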